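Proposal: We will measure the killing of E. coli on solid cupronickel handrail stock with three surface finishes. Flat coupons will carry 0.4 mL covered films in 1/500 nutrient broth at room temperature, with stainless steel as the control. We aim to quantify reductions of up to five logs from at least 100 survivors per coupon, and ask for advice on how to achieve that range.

Review: This range requires a heavy challenge, so it matters whether the agent is a finite charge or is continuously supplied. A finite charge is spread more thinly as targets multiply, while a continuing supply may keep pace. Bulk alloy could belong to the second class. Capping the inoculum on the strength of a copper-binding estimate might then produce only blank plates, leaving the finishes indistinguishable.

With pure copper, agar-grown E. coli can show a nearly constant log reduction over 10^5 to 10^9 cfu/mL, perhaps because ions are replaced and contact also kills. The evidence from different laboratories conflicts, and cupronickel may release copper too slowly to do likewise.

I recommend starting at 10^8 cfu/mL, which should leave 400 survivors after five logs. Specify agar pre-culture throughout, since turning to broth for a larger harvest makes cells less susceptible. Choose the contact time from a time course. For each finish, also compare 10^6, 10^7 and 10^8 cfu/mL concurrently, with three independent cultures and an exposure short enough to leave all countable. Adopt the dense inoculum if the slope's confidence interval rules out a density effect as large as the differences sought between finishes.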